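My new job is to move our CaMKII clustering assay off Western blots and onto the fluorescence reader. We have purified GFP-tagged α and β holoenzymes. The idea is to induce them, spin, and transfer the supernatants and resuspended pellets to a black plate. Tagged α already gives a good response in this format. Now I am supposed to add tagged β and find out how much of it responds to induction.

Most people would keep the 16,000 × g microfuge step and simply swap proteins. But the reader only reports what the spin has separated, and most β clusters stay up at that force, probably because they are smaller or more loosely packed. I would be counting them as soluble fluorescence. The change that matters is going to 100,000 × g.

First, I will spin the stocks at 100,000 × g for 45 min at 4 °C and keep the supernatants, so that existing aggregates cannot turn up in my assay pellets.

Next, I will mix 0.5 µM kinase with 1 µM calmodulin, 2 mM CaCl2, 10 mM MgCl2 and 1 mM ADP in low-salt pH 6.4 buffer, and leave it for 5 min at room temperature. The non-induced tubes will have EGTA at pH 7.4 and no calcium, calmodulin or ADP. The isoforms stay apart, because α can pull β down with it.

Then equal volumes go into the ultracentrifuge for 30 min at 100,000 × g and 4 °C. A matching set goes at 16,000 × g, with α showing that induction worked.

Finally, I will bring all pellets and supernatants to the same volume and pH, since acid dims GFP, and check that together they account for the input. After subtracting blanks, I will calculate P/(P + S) from the pellet and supernatant readings and record the induced fraction, the control fraction and their ratio.

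I can accept some free enzyme in the pellet, because the controls tell me how much. If they mostly pellet, I will inspect the stock again and cut the spin time. I expect a weaker response from β than from α, perhaps visible only at high speed. I do not know what the tag does to these clusters, so I will check once against untagged β on a blot.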